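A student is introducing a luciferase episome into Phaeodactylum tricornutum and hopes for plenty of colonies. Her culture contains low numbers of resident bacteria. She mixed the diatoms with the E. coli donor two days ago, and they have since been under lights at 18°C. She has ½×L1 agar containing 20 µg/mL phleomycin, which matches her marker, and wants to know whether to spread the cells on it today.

**1. What agar is customary, and when does it fall short?**

Mineral agar is customary, but it limits yield when growing recipients before conjugation. Including 5% LB then roughly doubles both harvest and exconjugants per cell, even with sparse bacteria.

**2. Does that concern today's plates?**

It does not. Mating happened two days ago, so these plates only select cells that already received the episome.

**3. What should she do?**

She should spread the cells on her phleomycin plates as planned, without LB, and count colonies after 7–10 days.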